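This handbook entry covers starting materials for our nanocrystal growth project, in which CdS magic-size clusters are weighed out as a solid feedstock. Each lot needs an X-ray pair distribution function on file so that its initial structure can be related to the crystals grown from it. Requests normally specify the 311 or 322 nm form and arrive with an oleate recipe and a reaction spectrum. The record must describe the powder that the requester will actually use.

1. Make the cadmium precursor from phenylacetic acid, even if the request lists oleic acid. This choice matters most. Isolating oleate clusters can produce ordinary quantum dots, which contaminate the feedstock and exaggerate its size and order in the PDF. Phenylacetate lots hold up better through purification.

2. End the heating before dots appear. Begin with the oleate conditions of 4:1 cadmium to elemental sulfur, 30 mmol/kg sulfur in octadecene, and 20 minutes at 180 °C under nitrogen. Tune them, because phenylacetate differs in solubility and reactivity.

3. Incubate until the band stops rising. Temperature selects the isomer. As a guide, oleate mixtures need about 20 hours at 4 °C for the 311 nm form, whereas 60 °C yields the 322 nm form.

4. Develop the wash on an aliquot to avoid risking the lot. The oleate workup uses three volumes of isopropanol per volume of toluene, but include an aprotic alternative because alcohols can push clusters toward 311 nm. Use the minimum washing that clears free ligand.

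5. Record spectra before washing, between washes and on the dried product to locate any damage. Accept an unshifted band about 10 nm wide with no added absorption at longer wavelengths.

6. Vacuum-dry rapidly, scan promptly and control temperature until the lot is used. Powders can go from 322 to 311 nm at 15 °C and back at 50 °C, so one refrigerator cannot preserve both. Time the change for your lot, since half-lives in dispersion at 15 °C can be under an hour or as long as days.

7. Repeat absorption after scattering and inspect the PDF to confirm identity. Sharp features persisting beyond 10–20 Å suggest dots. Both forms show peaks near 2.46 and 4.15 Å, so use the feature near 8 Å, which is single for 311 nm and split for 322 nm.

Support for phenylacetate is qualitative and varies by laboratory, so run these checks on every lot. Matching spectra do not prove that both ligands give identical cores. Concentrated oleate preparations with aprotic washing are acceptable if they pass the same checks.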